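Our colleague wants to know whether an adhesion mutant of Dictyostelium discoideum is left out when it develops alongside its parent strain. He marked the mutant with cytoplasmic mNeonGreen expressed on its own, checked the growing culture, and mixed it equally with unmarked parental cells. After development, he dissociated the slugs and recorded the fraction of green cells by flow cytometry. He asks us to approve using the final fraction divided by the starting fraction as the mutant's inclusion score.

That score assumes that mutant cells stay green. Unfused mNeonGreen has a free C-terminus and can go largely dark by the slug stage, so mutants could be counted as parental cells, mimicking exclusion.

He should relabel with Achilles, using 488 nm excitation and GFP detection. Placing mNeonGreen before a partner is an option for fusions such as Lifeact, but this marker has no partner. A change of promoter is unlikely to help.

The fading is not reported consistently across laboratories, so he should test it directly. Express each fluorophore from the same vector and promoter, develop each line unmixed, and inspect intact slugs. At fixed settings, measure growing cells and the anterior and posterior of about ten slugs per construct. Subtract background and calculate median slug intensity over median growing-cell intensity. If mNeonGreen retains far less than Achilles, his existing counts cannot establish exclusion.

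Once cells from unmixed Achilles slugs reliably score positive on the cytometer, he can repeat the mixtures, include a label swap, and calculate inclusion.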